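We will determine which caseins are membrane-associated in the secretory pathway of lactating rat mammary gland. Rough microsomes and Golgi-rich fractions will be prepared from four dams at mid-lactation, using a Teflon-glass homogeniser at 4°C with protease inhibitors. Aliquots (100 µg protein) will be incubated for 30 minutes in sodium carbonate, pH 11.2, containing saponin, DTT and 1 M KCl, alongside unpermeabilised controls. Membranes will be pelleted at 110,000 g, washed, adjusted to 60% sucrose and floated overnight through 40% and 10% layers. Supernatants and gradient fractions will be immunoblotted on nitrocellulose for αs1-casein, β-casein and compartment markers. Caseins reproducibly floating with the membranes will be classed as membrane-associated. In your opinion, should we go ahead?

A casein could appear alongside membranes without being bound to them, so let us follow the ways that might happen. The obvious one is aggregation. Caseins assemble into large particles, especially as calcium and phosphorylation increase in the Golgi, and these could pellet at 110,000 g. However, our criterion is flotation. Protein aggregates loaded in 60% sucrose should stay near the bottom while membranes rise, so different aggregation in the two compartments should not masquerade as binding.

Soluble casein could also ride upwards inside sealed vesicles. So could aggregates that never escape an opened vesicle, since the gradient only removes those that are free. Our extraction must therefore both open the organelles and disperse their contents. Have we any assurance of the second? High pH, salt and DTT sound sufficient, but nothing in the plan tests this, and an unextracted residue would recur in all four dams.

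Reasoning cannot settle the matter. Limited experimental evidence from casein-filled organelles indicates that this carbonate mixture leaves a minor but visible share of luminal protein, including β-casein, and that some of it floats. Why it persists is unproven, but our rule would call it membrane-associated. Saponin in a neutral buffer that takes casein micelles apart clears β-casein while some αs1-casein stays with the membranes, at least as judged qualitatively in rat tissue.

We should change the extraction before going ahead, using HEPES at pH 7.4 with 20 mM EDTA, 150 mM NaCl, 5 mM DTT, 0.1% saponin and only 0.3% Tween 20, since more can strip bound casein. We should then float as planned and include the soluble luminal protein PDI on the blots, accepting a floating casein only if essentially all PDI is in the supernatant.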